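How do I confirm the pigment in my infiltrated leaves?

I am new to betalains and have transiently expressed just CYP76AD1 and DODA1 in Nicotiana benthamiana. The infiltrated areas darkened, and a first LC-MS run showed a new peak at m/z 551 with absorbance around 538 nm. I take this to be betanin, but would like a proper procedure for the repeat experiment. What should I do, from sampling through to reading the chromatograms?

The most important thing is to compare retention times with both gomphrenin I and betanin. With no glucosyltransferase supplied, gomphrenin I is the likelier main product. A host enzyme, perhaps one that normally acts on flavonols, probably makes this 6-O-glucoside of betanidin in preference to betanin, the 5-O-glucoside. Both of them, and isobetanin too, give m/z 551.15, fragment to 389 and absorb around 538 nm.

1. Gather the two standards. Gomphrena globosa flowers are a source of gomphrenin I, and beetroot extract marks betanin and isobetanin.
2. Alongside your two-gene leaves, prepare uninfiltrated tissue and leaves that also express a betanidin or cyclo-DOPA 5-O-glucosyltransferase. Take several leaves at several times, since the proportions of products vary.
3. Freeze and grind the tissue. For each milligram, add 10 microliters of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid, working on ice.
4. Use a C18 column, beginning with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Do not continue until the standards separate.
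5. Plot m/z 551.1 for the glucosides and 389.1 for betanidin. Free betanidin is unstable and may be missing, and any 389 directly beneath a 551 peak is probably a fragment. Follow 470 nm and m/z 340.1 for the yellow pigment vulgaxanthin I.
6. Match retention times, then spike with one standard at a time. The correct one makes the peak grow without dividing it. Your three-gene control should contain betanin with practically no gomphrenin I.

Expect much less pigment than in that control, and do not be put off by yellow-orange extracts. The evidence for gomphrenin I is sparse, the responsible enzyme has not been identified, and other hosts may differ, so rely on step 6 for your answer. If betanin is your goal, include the 5-O-glucosyltransferase routinely.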